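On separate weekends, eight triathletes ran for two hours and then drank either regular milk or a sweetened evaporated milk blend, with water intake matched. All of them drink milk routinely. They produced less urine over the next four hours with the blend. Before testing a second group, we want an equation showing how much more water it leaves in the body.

Water that never reaches the bladder has not necessarily stayed. After hard running, even routine milk drinkers can malabsorb a concentrated drink, and the leftover sugar takes water out in stool. Thus

retained water = water drunk − urine − stool water − evaporation.

With equal intake and similar evaporation, subtraction gives

blend's advantage = urine saved − extra stool water.

The last term can cancel or exceed the first. Weigh every stool after both drinks, count 75–90% as water, and compare within each athlete. Name a winner only if it leads across that range.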